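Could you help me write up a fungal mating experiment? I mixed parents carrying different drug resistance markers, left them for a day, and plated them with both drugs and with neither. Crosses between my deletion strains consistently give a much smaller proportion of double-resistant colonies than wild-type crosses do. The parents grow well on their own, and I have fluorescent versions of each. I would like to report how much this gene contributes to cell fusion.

A double-resistant colony appears when two cells fuse and their product then grows. Your counts therefore reflect fusion multiplied by outgrowth, and healthy parents say little about the second factor. Where nuclei normally fuse early, blocking that step can reduce outgrowth, even if the species can form dikaryons carrying both markers. In *Cryptococcus deneoformans*, expect loss of KAR5 to cut colonies three- to fourfold while leaving cell fusion intact.

1. Establish when nuclei fuse. Label the parents' nuclei in different colors and examine early products. Require both colors in one nucleus, because unisexual growth also produces monokaryons.

2. Pilot a dilution series. If early nuclear fusion might be blocked, include platings with three to four times more cells.

3. Run wild-type, one-mutant and two-mutant crosses together. A normal partner may not rescue recovery.

4. Divide double-resistant colonies by nonselective colonies, correcting for dilution. Divide each mutant frequency by the wild-type frequency to obtain R.

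5. Measure fusion without requiring growth, since your conclusion depends most on this. With one parent fluorescent, examine about 100 pairs joined by conjugation tubes at 24 hours. Score the fraction with signal in both cells, and divide by the wild-type fraction to obtain F.

6. Compare the measures. Low F supports a cell fusion defect. Low R with F near one suggests loss after fusion, and R/F roughly estimates relative outgrowth, provided that pairs form equally often.

7. Check whether mutant products accumulate unfused nuclei, and ideally follow individual products to see whether they grow. Until then, arrest or death is only an inference.

Report F as relative fusion and R as relative recovery. The connection with nuclear fusion timing rests on two species and few backgrounds, so let your own pilot and images set your expectations.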